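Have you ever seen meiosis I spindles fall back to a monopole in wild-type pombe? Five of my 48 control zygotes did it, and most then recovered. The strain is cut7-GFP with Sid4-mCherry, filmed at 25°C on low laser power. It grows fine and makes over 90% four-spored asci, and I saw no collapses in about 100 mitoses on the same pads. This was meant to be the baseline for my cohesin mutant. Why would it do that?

My best bet is that cut7-GFP is slightly impaired, since collapse in 10% of zygotes is more than I'd expect from true wild type. Cut7 must oppose inward forces, including those from kinesin-14, and that balance differs in meiosis I. A weak allele could therefore pass in mitosis, while recovery preserves your spore counts.

I'd check these in order:

- Film Sid4-mCherry zygotes with untagged Cut7 alongside your strain, with identical illumination. No collapses in about 100 would implicate the tag. If both parents carry it, a heterozygous cross tests dose dependence.
- If collapses persist, suspect the conditions or Sid4 tag. Try fresh, uncompressed pads and half the light dose, then another pole marker.
- If they survive those changes in an independent background, treat transient collapse as part of your normal baseline.

First, though, inspect the five events in the raw z-stacks, because a spindle tilting towards the objective looks monopolar in projection. Real collapse should shrink the pole separation in three dimensions.

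For the cohesin comparison, I'd use untagged Cut7 with a pole marker and low-level fluorescent tubulin. Cohesion affects spindle force balance, so the tag could distort your phenotype. If you need Cut7 visible, try a longer linker and use the same allele in both groups, scoring collapse frequency and duration.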